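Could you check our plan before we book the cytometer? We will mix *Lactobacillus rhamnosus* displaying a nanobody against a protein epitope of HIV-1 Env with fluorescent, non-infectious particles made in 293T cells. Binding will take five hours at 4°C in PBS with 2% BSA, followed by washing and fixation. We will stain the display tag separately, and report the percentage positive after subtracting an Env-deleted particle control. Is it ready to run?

Most people would ask how many cells actually display the nanobody, but your tag stain will tell you that.

I would look instead at the assumption that a stripped-down version of the test material shares its background. Taking a component away can leave a surface that does more, so the correction overshoots. In light-driven disinfection, for example, bare rough plastic can pull bacteria from water, probably by adhesion, while plastic coated with a fluorinated photosensitizer takes up few in darkness. Subtracting the bare result understates killing.

Your Env-deleted particles are the uncoated surface. Subtracting them could wipe out about half of the real capture and make a sound strain seem marginal.

Without help from a nanobody, they bind these bacteria better than Env-bearing particles do. The probable reason is that producer-cell glycoproteins attach to bacterial lectins, against which BSA is no defence. Before running, dissolve methyl-α-D-mannopyranoside in your binding buffer at 9.7 mg/mL, or 50 mM. Expect about four- to sixfold less Env-deleted binding, with capture little changed. Add an empty-vector strain, and first try all four particle and strain combinations with and without sugar. Keep that strain afterwards, because its Env-bearing signal can rise slightly in sugar and is the value to subtract.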